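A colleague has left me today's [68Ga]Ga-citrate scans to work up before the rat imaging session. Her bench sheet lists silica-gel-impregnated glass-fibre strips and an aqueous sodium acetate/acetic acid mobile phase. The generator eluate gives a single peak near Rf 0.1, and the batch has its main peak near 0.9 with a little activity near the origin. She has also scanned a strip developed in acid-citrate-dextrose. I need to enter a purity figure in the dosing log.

Acetate buffer would worry me on Whatman paper, where some free gallium can travel with the citrate and inflate purity. That behaviour varies among labs, which is why an eluate check is worth running. These strips are iTLC-SG, however, and her eluate stays entirely near the origin. I can take the peaks at face value.

I will divide at Rf 0.5 and report 100 × product counts / total counts, corrected for background and decay. The origin percentage on her acid-citrate-dextrose strip goes down separately as colloid, with no further subtraction. Nothing needs rerunning.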